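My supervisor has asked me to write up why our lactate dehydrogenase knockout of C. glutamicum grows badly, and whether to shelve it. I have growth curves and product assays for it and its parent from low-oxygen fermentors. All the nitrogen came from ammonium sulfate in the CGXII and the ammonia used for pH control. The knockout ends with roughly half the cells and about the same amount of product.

Redox imbalance is the tempting explanation, but these runs had no urea, and supplying it can restore nearly parental growth. Dividing titre by dry biomass also puts the knockout about twofold ahead, so I will keep it.

Since the evidence for rescue is sparse, I will check directly with replicates of both strains, with and without 5 g/L filter-sterilised urea, holding stirring, air and volume constant. If the knockout catches up, I will compare the pair in urea-containing fed-batch on titre, yield and volumetric productivity. Shelving it now could cost us our better producer.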